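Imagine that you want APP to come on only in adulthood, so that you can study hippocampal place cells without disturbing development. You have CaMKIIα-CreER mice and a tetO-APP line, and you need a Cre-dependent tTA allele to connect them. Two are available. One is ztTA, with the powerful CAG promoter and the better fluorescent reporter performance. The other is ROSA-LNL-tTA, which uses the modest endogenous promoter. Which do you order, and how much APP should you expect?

Choose by performance in the closest complete cross, which here means ordering ROSA-LNL-tTA. Expect roughly two to three times endogenous APP. With ztTA, plan on no detectable transgene until you see otherwise.

Why doesn't the stronger promoter win? Because CreER must excise the stop, the converter must make tTA, and tTA must activate this particular responder. If any step fails, you get nothing, and a glowing reporter tests a different chain.

So before you expand, breed about four mice per group: nontransgenic, responder only, converter plus responder, and triples with and without tamoxifen. Check that your dosing is tolerated, induce at eight weeks and harvest two weeks later. Ask first whether there is any human APP, using 6E10 and a positive lysate. Then blot with Y188 and divide each APP/GAPDH ratio by the nontransgenic mean. An answer of one means you added nothing.

I should say that the evidence against ztTA is narrow and the cause is unknown. Your pilot tells you what holds in your colony.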